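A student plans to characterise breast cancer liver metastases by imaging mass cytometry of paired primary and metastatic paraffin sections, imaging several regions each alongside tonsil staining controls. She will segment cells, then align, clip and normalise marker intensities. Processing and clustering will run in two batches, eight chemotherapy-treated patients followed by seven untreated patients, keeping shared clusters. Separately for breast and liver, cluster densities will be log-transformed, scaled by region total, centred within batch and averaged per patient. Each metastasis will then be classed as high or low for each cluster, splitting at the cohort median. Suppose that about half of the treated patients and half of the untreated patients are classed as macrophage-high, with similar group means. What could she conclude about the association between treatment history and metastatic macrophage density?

Centring within batch subtracts each batch's mean from its values, removing any average difference between batches, whether technical or biological. Here each batch is also a treatment group, so both groups are forced to average about zero. Splitting at the cohort median will then class roughly half of each as macrophage-high, even if their original densities differed greatly.

She can therefore conclude nothing about the association, including that it is absent. Omitting the centring would still leave treatment confounded with batch, and tonsil controls can only partly gauge that technical shift. She should process treated and untreated samples in mixed batches, cluster them together, and compare macrophages per mm² between patient groups.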